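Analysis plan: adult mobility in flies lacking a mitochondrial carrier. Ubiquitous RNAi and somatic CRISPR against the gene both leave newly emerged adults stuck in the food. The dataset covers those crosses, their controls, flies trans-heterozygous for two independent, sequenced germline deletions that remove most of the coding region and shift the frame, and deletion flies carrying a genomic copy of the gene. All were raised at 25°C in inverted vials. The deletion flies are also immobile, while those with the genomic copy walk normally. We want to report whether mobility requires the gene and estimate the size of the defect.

We will report that the gene is required for normal adult mobility and proceed with the standard comparison of genotypes.

Matching RNAi and somatic CRISPR phenotypes can mislead when they are the only evidence, because unrelated side effects can each produce a sick, immobile fly. Here, however, germline nulls show the same defect at the same temperature. Using two independent alleles makes a shared background mutation unlikely, and the genomic rescue ties the defect to this gene. Running the reagents in a null background would be useful if the nulls were healthy, but there is no such disagreement to explain.

For each vial, we will divide immobile adults by all emerged adults of that genotype. We will compare nulls with controls and with rescued flies by binomial regression, allowing for variation between vials, and report the differences with 95% confidence intervals. Genotype totals will be checked against Mendelian expectations and control crosses to detect earlier deaths. The nulls will supply the main effect size, and the RNAi and somatic CRISPR results will appear as supporting evidence.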